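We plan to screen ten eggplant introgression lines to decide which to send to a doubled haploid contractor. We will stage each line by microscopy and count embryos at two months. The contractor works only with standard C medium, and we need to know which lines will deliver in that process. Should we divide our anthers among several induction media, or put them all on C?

The usual worry is that anther length means different stages in different lines, but your microscopy deals with that. What catches my eye is a varied set being ranked under one condition, which penalises members that would do better under another. Peptides suffer this in mass spectrometry when the default collision energy is too high for them.

It may well happen here, since some eggplant genotypes give only callus on C medium yet give embryos on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. But it misleads only if you could use the other condition, and your contractor cannot.

Put them all on C. Match the contractor's incubation, use at least three replicates of 15 anthers per line, count embryos separately from callus, and send the lines with the most normal embryos per anther.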